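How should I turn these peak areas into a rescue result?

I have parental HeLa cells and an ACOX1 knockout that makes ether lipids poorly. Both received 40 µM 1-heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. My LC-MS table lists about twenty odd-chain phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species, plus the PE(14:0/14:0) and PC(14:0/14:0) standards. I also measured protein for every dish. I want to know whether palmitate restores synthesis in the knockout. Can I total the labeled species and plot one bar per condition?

Labeled ether PE and ether PC respond differently to palmitate, so they need separate plots. In HeLa cells lacking peroxisomal beta-oxidation, expect ether PE to recover almost fully while ether PC stays unchanged. In wild type, expect ether PC to fall markedly and ether PE only slightly.

Your total would understate the knockout's fold recovery and also narrow the gap by lowering the parental reference. PC alone would miss the rescue.

1. Make PE(O-39:7) your primary readout, and report PC(O-37:4) separately.
2. Confirm that both are abundant and rise with labeling time. Otherwise, choose among O-37:4, O-37:5, O-39:6 and O-39:7. Exclude odd-chain diacyl lipids, which form without peroxisomes.
3. Calculate abundance as (marker area / class standard area) × standard amount / mg protein. Use arbitrary units, because response varies between species.
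4. Calculate synthesis as abundance with heptadecanol minus abundance without it, matching genotype and palmitate treatment.
5. Judge rescue by the rise in the knockout's own PE marker. Compare the level reached with both untreated and supplemented parental cells.
6. Check that other labeled ether PE species follow the marker. If palmitoyl diacyl PC rises while other PC species fall, suspect altered PC composition before inferring pathway inhibition, although the cause is unsettled.
7. Validate with controls. AGPS or PEX1 knockouts should show almost no synthesis, and cells lacking all peroxisomal ABCD transporters should show no rescue. FAR1 knockouts are unsuitable because heptadecanol bypasses that enzyme.
8. To test the downstream steps in the endoplasmic reticulum, substitute 20 µM batyl alcohol and measure PE(O-40:7) and PC(O-40:6).

Evidence for the divergence is limited to HeLa cells at one dose and time, so recheck both classes if you change conditions. The assay measures net incorporation and cannot reveal defects in fatty alcohol supply.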